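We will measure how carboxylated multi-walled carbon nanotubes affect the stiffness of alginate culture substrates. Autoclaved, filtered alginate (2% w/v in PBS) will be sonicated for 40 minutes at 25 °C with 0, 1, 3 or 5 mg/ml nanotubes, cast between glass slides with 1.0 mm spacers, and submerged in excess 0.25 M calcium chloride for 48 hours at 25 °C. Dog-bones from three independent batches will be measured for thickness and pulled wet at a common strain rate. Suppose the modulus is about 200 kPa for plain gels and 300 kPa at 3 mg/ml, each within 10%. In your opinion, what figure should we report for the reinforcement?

If the reported reinforcement proved wrong despite consistent batches and measured thicknesses, the likeliest hidden cause would be unequal setting. Carboxylated nanotubes could compete for calcium or slow its entry, leaving the composites reproducibly undercured and understating their stiffness.

Competition would require the nanotubes to consume a substantial share of the calcium. Alginate at 2% supplies roughly 100 mM carboxylate, whereas 3 mg/ml nanotubes supply only a few millimolar on a rough estimate. Both face an excess bath of 250 mM calcium. The nanotubes also occupy only about 0.2% of the volume, far too little to obstruct a small ion appreciably.

Calcium must enter from the edges while the slides are in place, but its diffusion distance over 48 hours is roughly 1.5 cm, and the concentrated bath should carry the gelation front through a casting of ordinary slide width. Incomplete setting specific to the composites is therefore unlikely.

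Sonication can also shorten alginate chains, which could alter the absolute modulus. However, the plain gels receive the same 40 minutes at the same temperature, so that effect is largely shared.

The figure to report is an increase in tensile modulus of about 50% at 3 mg/ml, or 1.5-fold, from 200 to 300 kPa under the stated wet testing conditions. If the 10% values are independent uncertainties, the ratio is approximately 1.5 ± 0.2, equivalent to 50 ± 20% reinforcement.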